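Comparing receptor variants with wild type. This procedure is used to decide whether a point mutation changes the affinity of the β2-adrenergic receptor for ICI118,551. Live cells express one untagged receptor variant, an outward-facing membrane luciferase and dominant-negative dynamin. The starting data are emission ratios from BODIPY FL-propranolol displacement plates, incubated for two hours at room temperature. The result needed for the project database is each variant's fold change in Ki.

1. Inspect the lowest competitor doses before calculating anything. At room temperature, ICI118,551 can push BRET above the tracer-only level. If that hump differs between variants, it can imitate an affinity change.
2. Repeat the two-hour incubations on ice, which restores a normal wild-type curve. Dominant-negative dynamin is insufficient because receptors can still arrive at the surface and add signal, although that explanation remains untested.
3. Add substrate and read promptly without washing, so that the cells have little time to warm.
4. Subtract tracer-free ratios and normalize to tracer alone. Fit only monotonic curves, because deleting high points or constraining the top merely hides the distortion.
5. Measure tracer Kd on ice for every variant, since both mutation and temperature can alter it. Calculate Ki = IC50/(1 + [tracer]/Kd), then divide mutant Ki by wild-type Ki.
6. Confirm that longer incubation leaves each IC50 unchanged, because cold slows binding.
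7. Run each new variant at both temperatures, because the remedy is documented for just one receptor and competitor pair. Record the temperature beside every fold change.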